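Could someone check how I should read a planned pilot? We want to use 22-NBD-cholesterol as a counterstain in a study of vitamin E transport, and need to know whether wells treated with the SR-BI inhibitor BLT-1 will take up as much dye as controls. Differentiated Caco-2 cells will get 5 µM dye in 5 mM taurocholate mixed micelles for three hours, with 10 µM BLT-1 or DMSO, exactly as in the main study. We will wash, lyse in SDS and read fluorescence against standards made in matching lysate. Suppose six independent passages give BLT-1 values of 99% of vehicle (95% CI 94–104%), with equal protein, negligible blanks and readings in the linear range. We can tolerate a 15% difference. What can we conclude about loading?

The pilot puts BLT-1 wells at 99% of vehicle, with an interval of 94 to 104%, against a tolerance of 85 to 115%. The whole interval sits comfortably inside the margin, and it comes from six independent passages. The straightforward reading is that loading is equivalent for this purpose.

What could leave the main study with unequal loading despite that result? The first thing I think of is the probe. 22-NBD-cholesterol does not behave just like cholesterol, and it may enter largely independently of SR-BI, though results on this differ between labs. Three hours might also be long enough to hide a difference in initial rate. But either would simply explain why the wells end up equally loaded. Since the main study uses the same dye concentration, micelles, inhibitor dose and timing, the same behaviour should carry over. These points would matter for a claim about cholesterol transport, which a counterstain doesn't require.

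Inactive BLT-1 would also give a null result. However, nothing here suggests a bad preparation, and an unchanged signal is quite plausible with a working inhibitor. The pilot tests the treatment as it will actually be applied, so I don't need proof of receptor inhibition to interpret it.

Could the measurement be concealing a difference? NBD fluorescence depends strongly on its surroundings, but SDS lysis and matching lysate standards put the dye in a common environment. Linear readings exclude detector saturation, negligible blanks exclude a dominant background, and equal protein argues against cell loss offsetting greater uptake per cell. Some dye may remain on the surface after washing, but I have no reason to think it dominates after three hours with a readily absorbed probe. Lysates cannot show where the dye sits within cells, though the question concerns the amount per well.

I would conclude that 10 µM BLT-1 leaves total dye loading equivalent to vehicle under these conditions, with the data compatible with about 6% less to 4% more. I would go ahead with the counterstain without further pilot work, and describe the result as equivalent loading without inferring anything about SR-BI's role. I am very confident in that reading.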